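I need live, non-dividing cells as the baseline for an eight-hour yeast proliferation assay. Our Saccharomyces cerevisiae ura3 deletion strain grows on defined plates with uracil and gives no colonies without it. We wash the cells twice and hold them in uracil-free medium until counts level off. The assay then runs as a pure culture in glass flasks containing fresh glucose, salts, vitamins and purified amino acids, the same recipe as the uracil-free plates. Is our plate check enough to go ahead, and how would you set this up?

Yes, your check with and without uracil suits this experiment.

It can mislead when an auxotroph moves from the test medium into somewhere with an unknown nutrient supply, such as an animal. Traces can then support division in cells that remain fully auxotrophic, and you would need to measure the rescue threshold against a suitable reference strain. Your cells stay in the same defined recipe in which you tested them, with no host or other organism to supply uracil. You have also dealt with carryover, so there is no need for a concentration series.

1. Start from a single colony and grow it in defined medium with uracil. Harvest during exponential growth so that each preparation begins in a similar state.
2. Wash twice and hold without uracil until counts level off, as you already do. This lets the cells use up their internal stores.
3. Plate a sample with and without uracil. Growth only on the supplemented plate confirms the phenotype and checks for contaminants that can make their own uracil.
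4. Dilute the arrested cells into fresh assay medium in duplicate flasks. Include a uracil-supplemented flask as a positive control and a cell-free flask as a blank.
5. Incubate them alongside your experimental cultures, and count cells at the start and every two hours. Use direct counts, because arrested cells can enlarge and raise the optical density without dividing.
6. Calculate net doublings as log2(final count/starting count). Expect a value near zero for the baseline and a clear increase for the supplemented control.
7. Plate dilutions on supplemented agar at the start and end. Starved auxotrophs can lose viability, and you want your baseline to represent living cells.
8. Repeat with three independent starter cultures to estimate variation.

You can then report the baseline as non-dividing in defined uracil-free medium over eight hours.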